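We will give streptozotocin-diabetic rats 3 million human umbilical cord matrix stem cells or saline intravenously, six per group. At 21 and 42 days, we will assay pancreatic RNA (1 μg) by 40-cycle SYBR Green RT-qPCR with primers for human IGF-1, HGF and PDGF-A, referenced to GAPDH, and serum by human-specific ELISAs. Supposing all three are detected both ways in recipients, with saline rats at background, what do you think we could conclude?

Let's start with what else could make these signals. Rats have their own IGF-1, HGF and PDGF-A, with similar sequences, so we might be seeing rat factors that rise with treatment. But our saline rats also make these factors, and even diabetic rats have abundant circulating IGF-1. Appreciable cross-reactivity should therefore show up in them. To fool us, the rat products would have to cross from undetectable to clearly positive for all three factors, in two assays with unrelated recognition mechanisms. That is unlikely.

Next, forty SYBR cycles can produce primer dimers, but those should appear in the saline samples too. Human genomic DNA is a better candidate, because only recipients could contain it. We can exclude it with no-reverse-transcriptase wells and confirm the products by melt curves or sequencing. In any case, DNA would not explain the serum proteins.

Then we should ask whether this could be leftover injected material. Intravenous cells mostly lodge in the lungs, and rats usually clear human cells quickly, so persistence would be surprising. However, free RNA and these growth factors last minutes to hours, or perhaps a day, which is far short of three to six weeks. Carryover cannot reasonably account for detection at both times.

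So, given those results, we could conclude that some human cells survive to day 42, that human transcripts for all three factors are present in the pancreas, most likely from cells located there, and that the human proteins reach the circulation. The serum proteins could come from cells anywhere in the body, and GAPDH normalisation gives us relative abundance rather than a cell count. We would need human-specific staining to locate the cells, and blocking or knockdown experiments to claim that these factors cause any improvement in the diabetes.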